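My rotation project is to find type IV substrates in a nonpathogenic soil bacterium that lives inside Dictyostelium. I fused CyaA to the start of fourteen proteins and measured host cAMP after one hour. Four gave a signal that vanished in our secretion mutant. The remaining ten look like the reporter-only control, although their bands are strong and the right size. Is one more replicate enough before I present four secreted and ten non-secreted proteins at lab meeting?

Calling those ten non-secreted could discard real substrates, and another replicate would reproduce the mistake. Your bands show that the fusions are made, but CyaA might still obstruct recognition or folding. While most type IV signals are near the C-terminus, there are substrates that get through efficiently only with the reporter attached there.

Present four supported and ten inconclusive, then spend your time on the reverse constructs. Include any that resemble your four hits, as a shared domain can go with the opposite preference. Use the same vector backbone and promoter, and let each gene read through into CyaA before the stop codon.

Blot the new fusions and assay old and new together in both bacterial strains. Take your cutoff from amoebae alone and CyaA alone, and confirm that a validated substrate shows secretion dependence. Either orientation counts if it reliably passes the cutoff and falls in the mutant. For expressed pairs that stay negative, say "translocation not detected in either orientation at one hour".

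The evidence is too limited to predict how many you will recover. Clone future candidates both ways from the outset.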